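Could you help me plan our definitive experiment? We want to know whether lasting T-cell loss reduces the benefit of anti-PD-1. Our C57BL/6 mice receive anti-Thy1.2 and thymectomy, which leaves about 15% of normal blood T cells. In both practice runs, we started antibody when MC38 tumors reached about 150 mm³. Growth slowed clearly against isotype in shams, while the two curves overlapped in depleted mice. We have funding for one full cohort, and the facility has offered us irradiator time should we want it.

Scale up the experiment you have already piloted, using anti-PD-1 alone.

My concern with this question is usually whether the tumor setting can reveal a host difference. Barely palpable MC38 can respond even with few T cells, whereas advanced tumors sometimes respond in neither host. That is why one first tries several sizes, including 100–200 mm³. Chemoradiotherapy becomes useful when antibody alone fails to distinguish the animals, because it can restore benefit in shams while severely depleted mice still gain nothing.

At 150 mm³, your shams already benefit and your depleted mice appear not to. You have an informative setting and can decline the irradiator time.

First, prepare fresh depleted and sham cohorts exactly as before, keeping the recovery interval, and verify blood T-cell counts. Choose group sizes by simulating the smallest host difference worth detecting, using the variability from your practice runs. Small pilots often exaggerate effects.

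Second, implant the same MC38 stock at the same site and cell dose. When each tumor reaches about 150 mm³, calculated as length × width²/2, randomly assign the mouse to anti-PD-1 or isotype within its host group.

Third, repeat your pilot dosing schedule. Have someone unaware of allocation take caliper readings three times weekly until your approved humane endpoint.

Fourth, analyze log volumes in a mixed model with mouse as a random effect. Make the host × treatment × time interaction your primary test. A significant benefit in shams beside a nonsignificant one in depleted mice does not itself establish a difference.

Finally, report the pilots alongside the main experiment. Laboratories disagree about how well MC38 of this size responds, so verify that the sham benefit recurs. If it does, and the interaction shows less benefit after depletion, conclude that lymphopenia weakens blockade under these conditions.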